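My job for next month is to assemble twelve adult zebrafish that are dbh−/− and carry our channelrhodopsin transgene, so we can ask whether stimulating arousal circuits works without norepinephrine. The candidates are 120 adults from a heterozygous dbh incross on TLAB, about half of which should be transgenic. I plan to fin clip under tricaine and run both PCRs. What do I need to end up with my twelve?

I need the homozygotes to survive the clip. They grow up normally and should make up a quarter of these fish, but anecdotally they often die after the usual 0.16 mg/ml tricaine and survive 0.08 mg/ml. I'll therefore use 0.08 from the first fish, working quickly and gently. That dose isn't proven adequate for siblings, so I'll confirm unresponsiveness before every cut. I'll log depth, exposure time, recovery and deaths, then match them to genotypes. If anesthesia is too light or deaths cluster in homozygotes, I'll stop and consult our vet. Otherwise, I'll keep the half dose.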